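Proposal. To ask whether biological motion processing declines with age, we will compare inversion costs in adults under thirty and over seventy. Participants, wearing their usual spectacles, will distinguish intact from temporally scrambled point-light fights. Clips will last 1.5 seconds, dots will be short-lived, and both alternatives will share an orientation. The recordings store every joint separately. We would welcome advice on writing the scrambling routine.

Review. You are comparing groups on an effect whose size depends on a foil that you have yet to design. If target and foil both engage the ability under study, disrupting it may weaken the two together and cost nothing in performance. There is then no effect for the groups to differ in.

The attractive choice here is to displace entire limbs in time, since that seems to isolate whole-body perception. But such figures probably still pass for human, and they yield much the same threshold either way up. Your young adults would start with almost no cost, leaving age nothing to reduce, and a real decline could be reported as preservation.

Have the routine desynchronize joints inside the limbs. For all figures, drop the head and select three limbs with three joints apiece. For the foil, choose a separate segment and sample three offsets within ±0.75k seconds, k being the scrambling strength. Apply that one set to every limb, permuting it among the joints each time, so that all limbs are disrupted but share a mean offset. Fit 75 percent thresholds on k separately for each orientation. An inverted-to-upright ratio near two is the baseline to expect, against which you can test the older group.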